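When does a failure to respond show an inability to respond? In malaria parasites, the drug KAE609 allows a detergent to release the cell's free-floating proteins. A dose that releases the usual marker can leave other such proteins behind, so that they seem enclosed in organelles. Why they differ is unknown.

In auditory brain slices, a small current can trigger network bursts, probably through a few excitable neurons. Many cells wired directly to the stimulated pathway need more current to fire, so gentle stimulation undercounts them. In both cases, an input sufficient for the readiest responder leaves others hidden.

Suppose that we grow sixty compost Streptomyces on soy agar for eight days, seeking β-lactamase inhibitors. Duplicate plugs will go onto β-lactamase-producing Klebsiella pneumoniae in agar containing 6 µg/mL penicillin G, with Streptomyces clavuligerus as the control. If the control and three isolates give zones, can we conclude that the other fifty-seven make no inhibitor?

Here too, a setting that works for a strong performer is applied to all, and lesser activity may never cross the threshold. The control corresponds to the readily released marker, and weak producers to the silent neurons. Their partial inhibition probably leaves enough enzyme to dispose of a little penicillin, so three may be an undercount. The resemblance is in the logic only: here we raise the challenge to the enzyme, and must keep the lawn able to survive it.

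The fifty-seven remain unresolved, because 6 µg/mL can miss activity that appears at 60, however well the control performs. Retest at 0, 6 and 60 µg/mL, adding 0, 10 or 100 µL of 60 mg/mL penicillin G per 100 mL of agar. Require an even lawn and no zones around sterile plugs. Clearing without penicillin indicates an antibiotic, while clearing only at 60 marks a candidate weak producer.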